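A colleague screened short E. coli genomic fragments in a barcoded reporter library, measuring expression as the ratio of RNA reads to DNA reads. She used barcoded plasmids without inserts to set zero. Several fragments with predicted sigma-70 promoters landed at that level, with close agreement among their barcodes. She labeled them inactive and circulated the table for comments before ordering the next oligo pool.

Those rows should read "unresolved." Each insert can change how much background RNA is made or survives, so a fragment's true zero may lie below the empty plasmid's, with a weak promoter filling the gap. Agreement among barcodes cannot reveal this bias. In the next pool, she should pair each fragment with a copy differing only by a T-to-A substitution at −7 in every candidate −10 element. She should then subtract each copy's ratio from its own intact partner's, and call fragments active wherever mutation reproducibly lowers expression.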